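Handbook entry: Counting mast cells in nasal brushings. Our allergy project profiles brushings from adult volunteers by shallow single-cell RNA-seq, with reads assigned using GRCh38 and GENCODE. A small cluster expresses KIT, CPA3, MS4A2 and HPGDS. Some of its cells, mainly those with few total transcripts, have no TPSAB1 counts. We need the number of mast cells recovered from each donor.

Counting only TPSAB1-positive cells would leave out real mast cells and penalise donors with shallower libraries. Missing tryptase can be a naming error in imperfectly annotated species, as in horses, where it appears to be listed as RET. These reads were assigned with the curated human annotation, which names tryptases correctly, so handle the zeros as ordinary sampling losses.

1. Assign identity at cluster level using KIT, CPA3, MS4A2 and HPGDS together, because a panel tolerates the loss of any one transcript.
2. Plot TPSAB1 detection against total counts per cell, because dropout should become less common as depth rises.
3. View TPSB2 alongside it, because the genes are so similar that reads may be divided between them or discarded as ambiguous.
4. Apply the usual quality and doublet filters, and retain passing cells even without tryptase counts, since a zero does not prove absent expression.
5. Tabulate the cluster by donor and keep the supplied gene symbols. Call these recovered cells, since capture can distort the original proportions.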